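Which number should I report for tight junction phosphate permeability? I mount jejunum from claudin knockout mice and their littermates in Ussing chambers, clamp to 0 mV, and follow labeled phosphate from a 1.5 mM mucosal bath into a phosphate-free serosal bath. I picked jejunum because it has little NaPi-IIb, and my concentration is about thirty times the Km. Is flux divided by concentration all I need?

You also need the opposite flux. A scarce, saturated carrier keeps transporting at its maximum, which may exceed diffusion at 1.5 mM. In matched, clamped tissue from each genotype, put the tracer and 1.5 mM phosphate on the serosal side and leave the mucosal side phosphate-free. If the two directions agree closely, your calculation stands. If absorption is greater, the excess estimates active transport, and reverse flux divided by concentration estimates paracellular permeability, assuming no secretion or edge damage. Until then, report your number as apparent total permeability.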